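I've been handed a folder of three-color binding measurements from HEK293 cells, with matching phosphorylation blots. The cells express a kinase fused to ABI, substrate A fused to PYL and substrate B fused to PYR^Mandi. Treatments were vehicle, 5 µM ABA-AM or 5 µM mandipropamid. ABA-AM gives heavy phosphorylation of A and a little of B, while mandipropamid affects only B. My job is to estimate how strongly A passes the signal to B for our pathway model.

PYR^Mandi retains a weak response to its parent receptor's ligand, so 5 µM ABA-AM can bring the kinase straight to B, even with PYL competing. Mandipropamid doesn't detectably engage PYL. That asymmetry alone could mimic one-way signaling from A to B, so I can't fit that connection yet.

I'll first extract kinase–B binding under ABA-AM, using cells with all intensities within threefold. I need max(Gij/Gi, Gij/Gj), the cross-correlation amplitude over each autocorrelation amplitude. A small signal counts if a diffusion fit gives meaningful parameters, and unfittable noise gets zero. Then I'll subtract that day's unlinked control and normalize to its tandem fusions. I'll treat kinase–A binding under mandipropamid the same way.

Above all, I need a downward ABA-AM titration with fresh blots. Around 200 nM, I expect under 10% leak with useful recruitment to A, although that dose is thinly supported and needs checking in our cells. Even slight binding could produce phosphorylation, so I'll also request cells lacking PYL–A. Only signal that direct recruitment cannot explain belongs in the model.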